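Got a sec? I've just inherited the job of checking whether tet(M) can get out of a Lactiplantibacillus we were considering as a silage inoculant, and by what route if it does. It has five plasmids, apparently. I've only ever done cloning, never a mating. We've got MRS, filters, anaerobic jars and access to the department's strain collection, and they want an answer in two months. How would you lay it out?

I'd sequence the strain now and run filter matings while you wait.

1. In weeks 1 and 2, order long reads plus Illumina to locate tet(M) and any transfer genes, especially Tn916. Get Enterococcus faecalis JH2-2 (rifampicin and fusidic acid resistant), a known Tn916 donor as positive control, and biosafety approval. Add a similarly marked Lactiplantibacillus recipient if available.
2. In weeks 2 to 4, mix 1 ml each of exponential donor and recipient, collect on a 0.45 µm filter, and incubate overnight anaerobically on nonselective agar at 30 to 37 °C. Try MRS and BHI, with three independent cultures.
3. Resuspend in 1 ml saline, count both parents, and plate the rest on BHI (MRS for Lactiplantibacillus) with tetracycline (10 µg/ml), rifampicin (50) and fusidic acid (25) for 48 to 72 hours. Treat each parent alone identically.
4. In weeks 5 and 6, PCR purified colonies for tet(M), recipient identity and all five plasmids. Split these between recipients if you have two, since rare transfer can yield different products in each. That may not hold in lactic acid bacteria, so check by comparing their PCR patterns. Repeat the mating with DNase, and with donor filtrate, to check for transformation and transduction.
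5. In the remaining fortnight, sequence several independent transconjugants, covering each pattern, to distinguish plasmid transfer, fusion and transposon movement.

If nothing transfers, report your detection limit, ideally near 10^-9 per recipient. Warn your colleagues now that acquired tet(M) normally disqualifies a silage inoculant under EFSA guidance, even without detectable transfer.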